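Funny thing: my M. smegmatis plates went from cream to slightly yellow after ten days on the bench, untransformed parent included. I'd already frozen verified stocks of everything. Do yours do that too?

I don't have plates of my own, but yes, that is normal for M. smegmatis. Colonies, including those of mc²155, often go from cream to buff or pale yellow as they age. The species makes carotenoids, and both light and stationary phase encourage this, so ten days on the bench is plenty. Since the untransformed parent did it too, there is no reason to suspect your constructs, and your verified stocks are unaffected by whatever the plates did afterwards.

Older colonies also tend to become drier and more wrinkled. I'd only think about contamination if a distinctly different colony type appeared, such as glossy, bright yellow domes among the usual rough growth. An even, gradual colour change needs no testing.

For your next experiments, the age of the cells matters more than their colour:

- Streak from the freezer onto 7H10 or your usual agar, with selection for the transformants, and allow about three days at 37 °C. Scrape the frozen surface so the vial doesn't thaw.
- Start liquid cultures from fresh colonies, since old ones give longer and less predictable lags. Including 0.05% Tween 80 keeps clumping down.
- Keep working plates sealed in the dark at 4 °C, and replace them every two or three weeks.
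- If you photograph colonies or compare their appearance, grow the parent alongside with the same light exposure, so ordinary pigmentation isn't mistaken for a phenotype.

You can discard the old plates and carry on as planned.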